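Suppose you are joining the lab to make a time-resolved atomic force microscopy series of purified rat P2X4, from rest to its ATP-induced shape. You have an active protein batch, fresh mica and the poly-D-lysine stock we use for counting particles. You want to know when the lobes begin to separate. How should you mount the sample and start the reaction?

1. Leave out the poly-D-lysine. On it, at pH 8.0 with ordinary ATP addition, the channel can need minutes and high doses. The procedure below gives a response in seconds. Follow all of it, since pH and delivery may matter as well as the surface.
2. Prepare the bare mica for adsorption with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
3. Adsorb and image in 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Exclude calcium to see wide lobe separation.
4. Add 200 µM caged ATP and capture the resting shape. Release the ATP with UV during scanning so that you catch the first seconds.
5. Run UV alone to reveal changes caused by illumination.
6. Expect many moving particles. To manage blur, try two frames per second and average ten similarly oriented particles per time point.
7. Examine single particles and unsymmetrized averages, because forcing symmetry or picking only lobed particles can overstate the change. Report separation when these views support it too.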